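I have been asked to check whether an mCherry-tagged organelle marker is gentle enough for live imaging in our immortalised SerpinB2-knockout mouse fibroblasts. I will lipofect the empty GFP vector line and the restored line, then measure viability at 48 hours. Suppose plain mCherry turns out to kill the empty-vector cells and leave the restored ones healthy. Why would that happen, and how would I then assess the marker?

I should expect that pattern. The mCherry plasmid is toxic to these knockouts once they carry the empty vector, though it spares untransduced ones, and the sensitivity depends on SerpinB2 being absent. The mechanism is still open: weakened protein quality control might make extra protein dangerous, or the cells might react to transfected DNA.

Either way, I cannot call the marker gentle just because it matches mCherry. Two equally damaging plasmids give a ratio of one.

The marker needs its own test. I will add wells with reagent alone for both lines, collect floating and attached cells, and check that transfection is comparable and high enough to expose a loss. Then I will divide viability with each plasmid by that line's reagent-only viability. This tells me how much harm each does.

Before blaming expression, I would repeat with the same amount of a matched, equally clean promoterless plasmid, and try weaker expression if that plasmid is tolerated. For the imaging, I will approve the marker only in lines where survival stays near the reagent-only level.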